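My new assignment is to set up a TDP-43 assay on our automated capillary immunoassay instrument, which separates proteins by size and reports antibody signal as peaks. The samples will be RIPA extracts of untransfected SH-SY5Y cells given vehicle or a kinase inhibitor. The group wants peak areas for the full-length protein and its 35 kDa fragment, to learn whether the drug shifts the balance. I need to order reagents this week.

I could choose any antibody that gives a tall full-length peak, but that would say nothing about its ability to find a scarce fragment. On fluorescent membrane blots of these lysates, Proteintech 10782-2-AP and Abcam ab57105 both show intact protein, yet only ab57105 reliably shows the faint 35 kDa band. With a blind assay, I might wrongly call the drug inactive.

So ab57105 is my first candidate. Still, the evidence is thin, it varies from lab to lab, and it comes from membranes. I have to find out what holds in capillaries.

I'll run the same vehicle, drug and TDP-43 knockdown extracts with each antibody and its matching secondary, then magnify the baseline. I want a fragment peak that shrinks with knockdown, clears the main peak's shoulder, and would stay measurable after a drop. Shrinking is only supporting evidence, because knockdown also inhibits GSK3 here, and GSK3 inhibition lowers the band.

I'm ordering both and keeping whichever passes. If neither does, my report will say the fragment was undetected, not that it was absent.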